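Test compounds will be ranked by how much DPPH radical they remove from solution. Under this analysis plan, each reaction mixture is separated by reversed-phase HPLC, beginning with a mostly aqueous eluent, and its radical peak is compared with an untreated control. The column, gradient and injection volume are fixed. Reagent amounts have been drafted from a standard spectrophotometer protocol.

The drafted DPPH level is probably too low, because aqueous gradients themselves consume radical and sometimes remove the entire peak at 1 mM. We will first chromatograph DPPH alone at six levels spanning 0.5–3 mM under the fixed conditions. We will graph radical area at 517 nm divided by reduced-form area at 330 nm, then assay above the concentration where this ratio levels off without detector saturation, scaling up the test compounds to match. We anticipate using 2.5 mM, although that value has limited support and our graph must confirm it.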